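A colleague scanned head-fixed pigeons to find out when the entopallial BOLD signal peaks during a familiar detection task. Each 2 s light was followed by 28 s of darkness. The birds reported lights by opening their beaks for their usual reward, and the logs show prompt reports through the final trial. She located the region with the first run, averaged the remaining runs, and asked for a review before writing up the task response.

A quick average can understate a visual response when it includes trials that the animal slept through. That is a real risk in habituated pigeons left to watch occasional lights with nothing at stake. In that setting, approved overnight water restriction and a free sip during each light help keep them attentive.

These birds, however, answered the lights promptly until the session ended. They were demonstrably awake, so there is no reason to add free sips, change their water schedule or repeat the scans. Her ordinary average is appropriate.

The rest of the analysis is routine. Choosing voxels from a separate run already protects the estimate from selection bias. She should confirm that the eyes were masked before motion correction, detrend the signal, and express each trial as 100 × (signal − baseline)/baseline, using the preceding 2 s as baseline. She can then fit the mean with a double-gamma function convolved with the stimulus boxcar and read off the peak time. Calling it a task response is accurate, since it includes seeing, responding and reward. I recommend proceeding.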